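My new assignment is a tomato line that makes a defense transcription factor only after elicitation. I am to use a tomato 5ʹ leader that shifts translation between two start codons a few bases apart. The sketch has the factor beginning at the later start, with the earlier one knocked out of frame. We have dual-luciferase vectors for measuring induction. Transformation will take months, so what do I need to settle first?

I need to know whether the off state is really off. With the Arabidopsis PI4KIII β1 leader, a bare frameshift gives resting expression in agroinfiltrated Nicotiana benthamiana. Adding both a strong Kozak context and a spacer removes visible resting GFP and preserves induction. My tomato leader could need the same treatment, and building it is cheap.

I'll leave the leader whole and put an adenine-rich context, with a purine at −3, just before the earlier start. Between the starts go five histidine codons plus a frameshifting base, and I'll count the native bases to verify that the frames differ. The payload begins at the later start, with no stray start in the junction and no stop in the earlier frame before it.

Beside that I'll build frameshift-only, Kozak-only and 15-nucleotide-spacer-only versions, all with the same frameshift, for replicated dual-luciferase readings with and without elicitor. Final tightness gets judged in stable tomato, where protein should rise while mRNA stays level. Unless a simpler version is already quiet and induces well, the combined junction goes forward.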